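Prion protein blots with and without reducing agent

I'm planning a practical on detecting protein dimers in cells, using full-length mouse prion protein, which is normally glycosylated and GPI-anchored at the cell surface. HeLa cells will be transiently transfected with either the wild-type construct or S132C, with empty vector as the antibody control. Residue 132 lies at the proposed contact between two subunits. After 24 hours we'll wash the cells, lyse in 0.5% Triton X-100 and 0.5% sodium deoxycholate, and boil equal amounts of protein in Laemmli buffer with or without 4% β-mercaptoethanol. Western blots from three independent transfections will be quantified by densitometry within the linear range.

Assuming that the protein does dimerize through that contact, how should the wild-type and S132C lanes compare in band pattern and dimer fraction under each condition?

A new S132C molecule enters the oxidising endoplasmic reticulum, forms its native disulfide, gains its glycans and anchor, and travels to the surface. If it pairs through the proposed contact, the two introduced cysteines can bond. Wild type pairs too, but nothing covalent holds it together in boiling SDS.

Could that bond be lost during harvest? Washing and detergent do not break disulfides, and released glutathione is greatly diluted, so substantial loss is unlikely. Could free cysteines instead pair after lysis? Some might, but dilution works against chance encounters, so this is more likely to nudge the fraction than create the pattern. Adding about 20 mM N-ethylmaleimide at lysis is a cheap safeguard.

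Without reducing agent, expect wild type to give a broad glycoform pattern at roughly 25–37 kDa, with essentially no dimer. S132C should show those monomers plus a broad dimer band at roughly 55–75 kDa. With β-mercaptoethanol, that band should collapse into monomer, leaving both constructs alike and their dimer fractions near zero. Empty vector should show little or no signal. Calculate dimer divided by dimer plus monomer, including all glycoforms. This measures the covalently trapped share, so its exact value is unpredictable, and zero for wild type does not mean that it never dimerizes.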